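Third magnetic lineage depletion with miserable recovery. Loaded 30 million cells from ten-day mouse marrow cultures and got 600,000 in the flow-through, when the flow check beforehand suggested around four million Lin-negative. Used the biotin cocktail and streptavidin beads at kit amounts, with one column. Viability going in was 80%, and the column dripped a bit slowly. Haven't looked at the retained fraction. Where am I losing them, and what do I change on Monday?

Most likely they're trapped in the column. Cultured marrow cells are large and sticky, and six million dead cells supply enough DNA and debris to explain the slow drip.

On Monday, I'd do the following:

- Remove dead cells on a density gradient, then treat with DNase I (100 µg/ml, 15 minutes at room temperature, in buffer with magnesium and calcium but no EDTA).
- Label in cold, degassed PBS with 0.5% BSA and 2 mM EDTA, and filter at 30 µm just before loading.
- Split the sample over two LS-size columns, collecting three 3 ml washes from each. An MS holds only about ten million labelled cells, so it would be overloaded.
- Count and stain the input, flow-through and plunged retained fraction, using fluorescent streptavidin and a viability dye.

Plenty of truly Lin-negative cells in the retained fraction means trapping. Mostly Lin-dim cells means overdepletion, my second suspect, since cultured progenitors can express enough CD11b or Gr-1 to be captured. In that case, try half and a quarter of the cocktail on small aliquots. If they're in neither fraction, count after each spin and check that the four million came from live singlets stained with the same cocktail, because mast cell-sized clumps or debris can distort that estimate.

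If recovery stays poor, use a column-free magnet or sort with a 100 µm nozzle.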